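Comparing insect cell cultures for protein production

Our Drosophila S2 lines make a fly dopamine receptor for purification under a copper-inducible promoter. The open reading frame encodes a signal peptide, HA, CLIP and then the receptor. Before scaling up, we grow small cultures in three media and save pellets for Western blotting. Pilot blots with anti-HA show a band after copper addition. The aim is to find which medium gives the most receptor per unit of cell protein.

1. Extract pellets in buffer with 1% Triton X-100, 0.5% deoxycholate and protease inhibitors to solubilize intact receptor. Clear, then heat in reducing buffer at 60–65 °C to limit aggregation.
2. Probe duplicate membranes with anti-HA and anti-SNAP/CLIP. An HA tag in this position can go undetected on mature, N-glycosylated receptor even on denaturing gels, so HA alone might favor whichever medium leaves the most unprocessed protein. This behavior is known from just one construct in human cells, and the duplicates test whether it applies here.
3. Run parental and uninduced S2 samples to distinguish nonspecific bands from basal expression.
4. Add tunicamycin to another culture for the whole induction. Start near 6 µM and adjust, since insect cells may differ. On the anti-SNAP/CLIP membrane, the glycosylated band should be replaced by a faster one. Run the gel well out, because insect glycans are small.
5. Rank media by background-corrected anti-SNAP/CLIP signal, using (mature + immature) / total-protein stain, so that both forms count.
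6. Record mature / (mature + immature) too, because high yield can conceal poor processing.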